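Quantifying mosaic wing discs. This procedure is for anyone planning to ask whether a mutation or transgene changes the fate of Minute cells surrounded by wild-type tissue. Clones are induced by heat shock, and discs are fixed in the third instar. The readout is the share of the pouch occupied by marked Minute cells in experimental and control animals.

1. Collect about 15 larvae per sex per genotype from one heat shock, pairing sexes by vial, because batches vary.
2. Compare male and female coverage before pooling. Males have less Minute territory, probably through slower growth relative to neighbouring cells, so unequal sex ratios can mimic rescue or enhancement.
3. Score apoptosis at clone borders separately, since death can fall while coverage stays put.
4. Where the sexes differ, start by comparing genotypes within one sex, and judge the manipulation against same-sex controls from that batch.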